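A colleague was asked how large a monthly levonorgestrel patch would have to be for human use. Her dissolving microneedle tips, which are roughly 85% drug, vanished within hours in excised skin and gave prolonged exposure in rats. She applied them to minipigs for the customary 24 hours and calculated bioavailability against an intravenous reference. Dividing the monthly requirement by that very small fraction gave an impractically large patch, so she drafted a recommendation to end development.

The size estimate is premature. Tips this rich in poorly soluble drug can need days to dissolve in living minipigs, whatever happens in rats or excised skin. She may have peeled off nearly the whole dose, inflating the required area many times over. She should compare 24, 48 and 72 hours in live animals, checking insertion and examining and assaying used patches. She should then recalculate bioavailability at the shortest tolerated wear where tips are gone, residual drug plateaus and plasma exposure outlasts removal. Human wear time will need its own confirmation.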